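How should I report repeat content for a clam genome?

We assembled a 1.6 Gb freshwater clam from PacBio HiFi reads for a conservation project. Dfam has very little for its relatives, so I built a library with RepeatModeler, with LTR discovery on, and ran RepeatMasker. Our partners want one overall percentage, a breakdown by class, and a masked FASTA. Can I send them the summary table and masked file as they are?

Run a separate tandem search first. RepeatModeler targets interspersed elements, and RepeatMasker's built-in tandem search targets short units, so long satellite arrays can slip past both while the total looks believable.

Replace the interspersed repeats with Ns in a copy of the assembly to avoid counting them again. Then run Tandem Repeats Finder on each scaffold:

`trf scaffold.fa 2 7 7 80 10 50 500 -d -h -l 10`

Try 2000 in place of 500, the maximum period, on one chromosome, and keep it if coverage rises appreciably. Convert the hits to zero-based BED and merge them, since one array often appears at several periods.

Your overall percentage is 100 times the length of the union of tandem and RepeatMasker intervals, divided by assembly length. Give the added tandem bases their own row. Make the FASTA by applying that union to the original assembly with `bedtools maskfasta -soft`.

The gain can reach tens of percentage points, but evidence across species is thin, and your clam may gain little. For classes, also run HiTE and send ranges, because pipelines with similar totals can divide them very differently.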